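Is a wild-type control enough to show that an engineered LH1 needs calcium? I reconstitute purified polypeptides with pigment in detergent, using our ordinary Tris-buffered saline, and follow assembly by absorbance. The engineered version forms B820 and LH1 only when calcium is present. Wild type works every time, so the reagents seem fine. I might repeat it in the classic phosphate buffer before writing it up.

No, because wild type withstands salt that can stop a marginal construct from assembling without calcium. Trouble can begin by an ionic strength of roughly 0.06 M. Saline exceeds that, as does 50 mM phosphate at about 0.12 M, which also precipitates calcium. Instead, compare samples with and without 5 mM CaCl₂ in 50 mM Tris, pH 8.5, without NaCl (about 0.015 M). If both assemble and calcium raises the yield, call it an enhancer. The salt limit is poorly established, so find yours with an NaCl series.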